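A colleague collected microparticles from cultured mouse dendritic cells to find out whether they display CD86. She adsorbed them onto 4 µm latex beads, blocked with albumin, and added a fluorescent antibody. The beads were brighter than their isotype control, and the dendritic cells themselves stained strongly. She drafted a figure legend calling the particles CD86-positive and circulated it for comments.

Repeat the experiment alongside microparticles from mouse cells verified to lack CD86, ideally of several types. An antibody can adhere to particles that have none of its target, and the isotype may adhere less. Bright parent cells cannot settle which kind of binding produced this figure.

Make all preparations the same way in serum-free medium, and match particle amount, antibody clone, fluorochrome and concentration. Subtract the negative particles' fluorescence from that of the dendritic cell particles. Keep the legend only if the remainder repeatedly exceeds the spread among negative preparations. Similar shifts mean that specific staining was not detected, although CD86 could still be present.

The latex needs its own check, as experience with blocking varies between laboratories. Block particle-free beads with glycine plus 5% bovine serum albumin and add the antibody. If background remains, try staining the particles for 15 minutes and washing at 20,000 × g for one hour before coupling. Process antibody alone too, because aggregates may pellet. Neither order is proven superior, and both require the CD86-negative particles.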